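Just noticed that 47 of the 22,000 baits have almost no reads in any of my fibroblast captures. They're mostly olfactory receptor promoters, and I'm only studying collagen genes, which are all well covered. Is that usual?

Yes, that's entirely usual. Losing 47 of 22,000 baits is about 0.2%, and olfactory receptor promoters are just the ones you'd expect to drop out. They belong to a large family of similar sequences, so probes are hard to design and many reads are discarded because they don't map uniquely. Seeing the same baits fail in every capture fits a design or mapping limitation.

With your collagen baits well covered, there's nothing to repeat. Exclude the 47 with a consistent minimum coverage filter (CHiCAGO removes low-count baits by default), mention it in the methods, and carry on with your analysis.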